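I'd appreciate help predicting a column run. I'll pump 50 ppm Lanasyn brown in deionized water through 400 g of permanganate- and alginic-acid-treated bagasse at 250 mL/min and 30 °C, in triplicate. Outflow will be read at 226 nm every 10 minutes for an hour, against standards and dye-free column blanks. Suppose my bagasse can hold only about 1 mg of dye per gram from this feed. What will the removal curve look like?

Start with the mass balance. At 50 mg/L and 0.25 L/min, you deliver 12.5 mg of dye per minute, or 750 mg over the hour. The bed holds about 400 mg, which equals 32 minutes of feed, so it cannot maintain high removal throughout.

Deionized water lacks the salts and competing organics of textile effluent, which could change uptake in a real wastewater. But your 1 mg/g already refers to this feed, so that has no bearing on this curve. Your dye-free blanks cover background absorbance from the bagasse at 226 nm.

The liquid in the bed also takes time to pass through. Assuming a pre-wetted column holding roughly 2 L, that adds about eight minutes, putting the midpoint of breakthrough near 40 minutes. The steepness depends on packing and binding speed. Slow uptake or channelling would give earlier leakage and a longer tail.

With reasonably fast uptake, expect a falling S-shaped removal curve. As rough estimates, removal will be above 90% at 10 minutes, still high at 20, clearly dropping at 30, around half at 40, and low by 50 to 60 minutes as the outflow approaches 50 ppm. Over the whole hour, the bagasse will bind at most about 53% of the dye supplied, and it will finish close to exhausted.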